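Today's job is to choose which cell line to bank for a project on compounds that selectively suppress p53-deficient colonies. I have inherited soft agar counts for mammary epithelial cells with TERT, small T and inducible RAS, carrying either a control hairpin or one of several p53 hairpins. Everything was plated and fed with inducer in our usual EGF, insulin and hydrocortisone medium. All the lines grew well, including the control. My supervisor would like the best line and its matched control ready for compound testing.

I could pick the highest count, but the control's growth means I have no evidence that any of these colonies depend on p53 loss. Steady exposure to the three supplements can let p53-intact cells grow in agar. I might therefore build the whole compound project on a chance difference.

Before choosing, I will wash each line and replate it with RAS inducer but without EGF, insulin or hydrocortisone anywhere in the well. All three go back on day 3. After that, I will give complete medium and inducer every two to three days, keeping volumes equal, and count around week three. Support for this timing is narrow, so I will include our usual schedule and uninduced wells.

I will bank a verified knockdown that reproducibly gives many colonies when the control gives few. If the control stays high, I will look for serum or pituitary extract and try longer withdrawal. I also need adherent checks of RAS induction and survival without supplements, because later hits could act on stress tolerance as well as anchorage independence.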